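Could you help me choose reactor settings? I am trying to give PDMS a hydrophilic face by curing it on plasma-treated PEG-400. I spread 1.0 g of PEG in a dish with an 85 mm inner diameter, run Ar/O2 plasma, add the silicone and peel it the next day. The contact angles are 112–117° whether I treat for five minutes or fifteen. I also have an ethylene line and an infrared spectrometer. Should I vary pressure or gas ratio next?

Leave both alone until you have reduced the PEG. Your gram makes a layer almost 160 μm deep, and this transfer needs about 20–30 μm.

It is natural to think depth is irrelevant to a surface treatment. However, the skin wrinkles, with troughs dipping some 20–50 μm. In a shallow layer, these probably stand on the dish and bear the silicone. Above roughly 50 μm, the skin stays incomplete or breaks, and you peel off bare PDMS, which matches your angles. The support mechanism is an inference and the limits rest on few depths in one setup, so confirm them in yours as follows.

1. Treat the empty dish with Ar/O2 plasma so that PEG will spread, and record its weight.
2. Add about 5.7 g of PEG and cover the whole floor.
3. Prop the dish with its opening facing down at about 35° over a catch tray. Drain it under vacuum for 60 minutes, which also degasses it.
4. Weigh it again. The depth in micrometres is 10,000 × m/(ρA), where m is the retained mass in grams, ρ is 1.123 g/cm³ and A is 56.7 cm². You want 0.13–0.19 g. PEG on the walls makes the estimate read high.
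5. Adjust the draining time until you reach that weight. This step matters most.
6. Apply your plasma and inspect the skin, which should be matte and closed. If it is clear or cloudy only in places, drain the next dish longer.
7. Cast, cure, peel and rinse. Look for angles of 0–20° at several positions and for PEG bands near 2860 and 3100–3650 cm⁻¹.

Expect some patchiness with Ar/O2 even then. For a more uniform face, deposit about 200 nm of ethylene plasma polymer, with argon treatments before and after. Strong wetting should last at least a week, although angles drift to around 50–70° over months.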